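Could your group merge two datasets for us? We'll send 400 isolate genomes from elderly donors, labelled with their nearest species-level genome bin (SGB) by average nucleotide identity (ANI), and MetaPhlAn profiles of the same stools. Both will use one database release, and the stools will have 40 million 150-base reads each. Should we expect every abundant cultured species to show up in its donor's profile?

Your two files will carry identifiers that look alike but are reached by different routes. Methods that examine different evidence can disagree systematically, and a merge treats each disagreement as though it were biology.

Expect most species to match, but don't count on all. MetaPhlAn's marker genes can place every isolate of an ANI bin under another SGB, shared release notwithstanding. Those species would seem to grow from stools that lack them, or would inherit the wrong abundances. There is no established rate, so we'll measure yours.

Please include genomes that miss your ANI cutoff, along with your profiler version and settings. Before merging, we'll simulate 150-base reads at tenfold coverage from every genome and profile them identically. We'll relabel consistently discordant bins, resolve mixed ones individually, and rescue the ANI failures that MetaPhlAn can name. You'll receive both labels and the final choice for each isolate.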